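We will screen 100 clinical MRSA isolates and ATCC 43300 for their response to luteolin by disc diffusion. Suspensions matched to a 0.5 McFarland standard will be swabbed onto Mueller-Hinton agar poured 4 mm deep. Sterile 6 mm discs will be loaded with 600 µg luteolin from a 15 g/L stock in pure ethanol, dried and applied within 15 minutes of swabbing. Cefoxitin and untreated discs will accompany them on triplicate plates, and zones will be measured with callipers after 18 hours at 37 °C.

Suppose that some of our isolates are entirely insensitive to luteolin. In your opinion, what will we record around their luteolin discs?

Your luteolin discs differ from the untreated ones in having received solvent as well as compound. Delivering 600 µg from a 15 g/L stock takes 40 µL of ethanol, so any solvent effect would be missing from the blank and credited to luteolin. To produce a zone, though, ethanol would have to reach several percent in the surrounding agar and stay there long enough to suppress growth. It evaporates quickly from paper, you are drying the discs, and any remaining trace will disperse into the agar and air. The mismatch is therefore very unlikely to give a measurable zone. Since 40 µL is more than a 6 mm disc readily holds, load it in portions and finish drying before you swab. A disc loaded with ethanol and dried alongside would make an exact blank, but I would expect it to look like the untreated one.

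The other difference is the deposit itself. Luteolin is yellow and poorly soluble in water, so it may stain the agar or precipitate at the disc's edge. That could only mislead you if you measured the colour, and a staphylococcal lawn should remain easy to see through such a tint.

For entirely insensitive isolates, I expect confluent growth right up to the luteolin discs, just as with the untreated discs, perhaps with some yellow staining. You will record no inhibition zone, conventionally entered as 6 mm, the diameter of the disc.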